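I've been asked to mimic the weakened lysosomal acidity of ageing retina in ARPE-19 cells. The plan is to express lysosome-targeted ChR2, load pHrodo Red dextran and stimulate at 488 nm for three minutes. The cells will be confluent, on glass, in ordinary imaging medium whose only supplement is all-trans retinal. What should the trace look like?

The usual worry is an opsin short of chromophore, but the added retinal covers that.

What bothers me more is that I'm predicting a compartment's behaviour from one channel while a pump works in the same membrane. A channel that passes several ions also shifts the voltage, and a pump that moves charge responds to voltage. The net flow can then run against the leak.

Here the pump is V-ATPase, and nothing in my medium stops it. In HEK293T cells, ChR2 actually acidifies lysosomes, probably because escaping cations let the pump work harder, and alkalinises them only once the pump is blocked. I can't assume ARPE-19 cells match, but I suspect pHrodo will brighten, and my model of ageing would be backwards.

So proton permeability won't tell me the direction. I'll record F/F0 with and without bafilomycin A1, beside illuminated cells lacking the opsin. Brightening that turns to dimming with the drug would implicate the pump. For raising pH without inhibitors, I'll try the lysosomal chloride pump NpHR3.0, stimulated at 594 nm, with lysosomal pHluorin read under dim 488 nm light. If it behaves as in HEK293T cells, pHluorin should brighten over one to three minutes.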